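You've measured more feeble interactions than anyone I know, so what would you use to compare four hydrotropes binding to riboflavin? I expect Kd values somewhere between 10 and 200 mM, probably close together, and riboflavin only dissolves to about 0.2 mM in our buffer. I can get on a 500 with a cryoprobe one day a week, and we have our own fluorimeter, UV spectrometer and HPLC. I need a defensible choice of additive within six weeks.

I'd use phase solubility, read on your HPLC. Riboflavin's low solubility suits the method, and it directly measures how much each additive dissolves, which is presumably what you're choosing on.

Shake excess riboflavin with eight concentrations of each hydrotrope from zero to about 0.5 M, in triplicate, at fixed temperature and matched pH. Compare 48 and 72 hours to confirm equilibrium, then filter at that temperature, dilute immediately and quantify at 445 nm. Use one batch of solid and keep everything dark, because riboflavin degrades quickly in light.

Plot dissolved riboflavin against additive in the same units. For 1:1 binding, Kd is the solubility in buffer multiplied by (1 minus slope), divided by the slope. Use the initial linear region and call the result apparent, since hydrotropes self-associate. Run all four side by side and repeat on another week to see whether small differences hold.

Then spend two NMR days on the best two, following the aromatic and methyl shifts of 0.1 mM riboflavin as an independent check. Different protons may rank close binders differently, so fit each separately first. If they agree, or only small or nearly linear shifts stray, use a shared Kd and show the spread. Otherwise, report them separately. Trust the NMR order only if it survives dropping each proton in turn. Fluorescence is quicker, but collisional quenching at these concentrations can masquerade as binding, and UV changes may be too small to rank them.

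That should take about four weeks. Choose on solubility at the additive concentration you can actually use, and if the confidence intervals leave a tie, let cost, toxicity and riboflavin stability decide.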